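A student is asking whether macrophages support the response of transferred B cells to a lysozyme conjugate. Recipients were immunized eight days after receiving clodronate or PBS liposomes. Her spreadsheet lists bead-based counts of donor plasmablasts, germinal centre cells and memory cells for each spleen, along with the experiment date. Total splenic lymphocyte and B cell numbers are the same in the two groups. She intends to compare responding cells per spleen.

Any subset count, N, is the product of the spleen's total B cells, B, and the subset's frequency among them, f. Taking the ratio of treated to control mice gives:

N(treated) ÷ N(control) = [B(treated) ÷ B(control)] × [f(treated) ÷ f(control)].

Clodronate can push the first bracket far below one, even with eight days allowed before immunization. If donors shrink along with the pool, all their subsets then seem to have failed priming. In that case, one isolates the second bracket by calculating 100 × subset events ÷ B cell events for each spleen, and reports the first bracket separately. The evidence for such shrinkage is slight and varies by laboratory, which is why B should always be measured.

Here it was measured, and it is equal between groups. The first bracket is therefore one, and the count ratio equals the frequency ratio. Normalizing would remove nothing.

She should proceed with cells per spleen, comparing log counts with experiment as a blocking factor and showing the B cell totals alongside.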